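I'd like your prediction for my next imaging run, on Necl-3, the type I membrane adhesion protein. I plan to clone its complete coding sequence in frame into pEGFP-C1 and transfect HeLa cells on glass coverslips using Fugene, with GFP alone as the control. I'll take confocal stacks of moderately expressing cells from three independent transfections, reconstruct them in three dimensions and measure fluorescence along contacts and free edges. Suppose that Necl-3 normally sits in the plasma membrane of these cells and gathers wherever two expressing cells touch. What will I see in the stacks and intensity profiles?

Let's follow one molecule from the moment it leaves the ribosome. Normally, the first thing Necl-3 presents is its N-terminal signal peptide. The signal recognition particle grabs it and delivers the ribosome to the ER, the signal is cut off, and the Ig domains fold and are glycosylated in the lumen before travelling to the surface.

Now we draw the construct. In pEGFP-C1, GFP comes first and the insert follows. Our molecule therefore begins with about 240 residues of GFP, which fold in the cytosol before the signal peptide appears. Often we can dismiss worries about a GFP tag, but this one displaces the sequence that starts the whole journey.

Could the buried signal still work? Internal signals sometimes do, so we follow both branches. If it is missed, the Ig domains stay in the cytosol with an exposed transmembrane segment, and the protein is degraded, aggregates or sticks to internal membranes. If it is used, signal peptidase will probably cut between GFP and mature Necl-3. The adhesion protein may then reach contacts, but unlabelled. To report faithfully, most molecules would have to insert correctly, escape cleavage and leave the ER with GFP attached, which is unlikely. Choosing moderate expressers won't help with that.

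So we should expect mainly intracellular fluorescence: diffuse cytoplasmic signal, probably with ER-like or perinuclear patches and puncta, and some nuclear signal if GFP is released. Profiles should show no convincing membrane peak or contact enrichment over the GFP control, even though normal Necl-3 gathers there. We should instead insert GFP just after the signal cleavage site and confirm surface delivery by anti-GFP staining without permeabilization. Using pEGFP-N1 would also preserve ER entry, but would mask the C-terminal PDZ-binding motif. With the corrected construct, we expect a membrane outline and contacts brighter than the sum of two free edges.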